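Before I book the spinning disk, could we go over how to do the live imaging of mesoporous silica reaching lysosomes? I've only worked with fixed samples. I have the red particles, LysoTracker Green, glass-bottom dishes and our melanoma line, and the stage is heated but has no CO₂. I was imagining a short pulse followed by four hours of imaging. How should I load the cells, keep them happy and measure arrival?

Your pulse and chase should work, but pilot one dish first.

1. Seed for 60% confluence. Use phenol red-free L-15 with 10% serum for imaging, since it needs no CO₂.

2. Pulse with 20 µg/mL particles in complete medium for 30 minutes, then wash three times.

3. Add 50 nM LysoTracker in imaging medium. Keep the dish covered at 37 °C, prewarming the stage and objective.

4. Take sequential two-colour stacks every 10 minutes at low power with focus lock. Include single-label controls.

5. Plot the fraction of particle signal inside LysoTracker-positive compartments per cell, remembering that these include late endosomes.

LysoTracker can fade or disturb lysosomal pH over hours. If it does, stain separate dishes just before each time point. Keep one for 24 hours in case arrival is slow.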